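A flat ATP trace from acid-pulsed Zymomonas lacking ATP synthase's catalytic portion seems to show that the synthase supplies the whole normal rise. However, these bacteria are also unaccountably poor at making ATP by other routes. Whenever a negative control carries a second defect, the first can look too important.

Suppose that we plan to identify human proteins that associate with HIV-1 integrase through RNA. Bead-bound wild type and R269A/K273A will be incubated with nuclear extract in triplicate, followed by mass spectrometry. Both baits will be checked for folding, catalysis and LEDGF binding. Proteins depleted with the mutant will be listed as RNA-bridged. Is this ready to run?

The mutant bait, like the bacterial deletion, is assumed to lack just one ability. In fact, its altered residues also contact INI1/SMARCB1, and both interactions suffer similarly. INI1 and its companions could be wrongly listed as RNA-bridged despite every check passing. K264A/K266A has the same drawback. Before starting:

1. Purify INI1 residues 183–304, since the shorter 183–265 fragment binds poorly.
2. Assay each C-terminal domain against this fragment and TAR RNA, below saturation and at about 100 mM NaCl.
3. Include W235F, which binds both, and W235E, which loses both.
4. If your mutant loses both, as expected, label the hits as dependent on that surface. Require independent evidence, such as RNase sensitivity with wild-type bait, before calling any RNA-bridged.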